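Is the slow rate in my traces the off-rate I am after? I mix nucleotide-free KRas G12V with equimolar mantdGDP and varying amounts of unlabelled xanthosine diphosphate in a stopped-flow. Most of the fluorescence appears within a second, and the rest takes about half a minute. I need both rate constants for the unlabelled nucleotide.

Not necessarily. Kinetic fits suggest that roughly a quarter of empty KRas can be slow to become binding-competent, and mistaking that for competitor release should distort both constants. Check your batch by recording an equally long trace with mantdGDP only. Fit it to one-step binding by numerical integration, which allows for the normal equimolar tail. If a further rise remains, add a reversible non-binding ⇌ competent step, initially at equilibrium, to your two binding reactions. Either way, take your constants from a global fit that includes this control.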